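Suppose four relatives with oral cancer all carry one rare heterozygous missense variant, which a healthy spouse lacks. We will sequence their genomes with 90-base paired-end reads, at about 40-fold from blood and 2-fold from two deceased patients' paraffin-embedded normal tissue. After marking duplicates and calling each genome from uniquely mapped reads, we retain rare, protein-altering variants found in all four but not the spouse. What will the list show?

I need the variant to be called separately in all four relatives, so the weakest genomes decide whether it survives. At 40-fold, a heterozygous site has about 20 reads carrying the variant, and uneven coverage or poor mapping should lose only a small fraction of coding sites. The blood samples don't worry me.

At 2-fold, I expect just one variant read on average. Using a rough Poisson model, each paraffin sample has a 37% chance of showing no variant read at all. Even if I accepted a single read, the variant would appear in both only about 40% of the time. Requiring two supporting reads, which is still lenient, gives about 26% per sample and 7% for both. Duplicate removal, fragmented DNA and ordinary depth filters would lower that further.

I also wonder about formalin-induced C-to-T changes, but these would rarely match a variant in both blood genomes, so the intersection removes nearly all of them.

I therefore expect a very short or empty list that most likely lacks the true shared variant. Any survivors will be shared variants that happened to be sampled, or recurrent artefacts, and absence from the list won't exclude a candidate. I would build the list from the two well-covered relatives and the spouse, treat thinly covered paraffin sites as unknown, and then genotype the candidates in the deceased patients by short-amplicon or deep targeted sequencing.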